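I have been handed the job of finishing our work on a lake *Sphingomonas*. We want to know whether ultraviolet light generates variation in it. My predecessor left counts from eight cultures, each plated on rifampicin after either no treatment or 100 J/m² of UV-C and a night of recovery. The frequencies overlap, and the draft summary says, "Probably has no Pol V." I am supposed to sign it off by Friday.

I can't approve that sentence yet. The exposure may have killed the would-be mutants, and recovery would have hidden their loss. Finding Pol V genes wouldn't settle it, because carriers can still die easily under UV. I need gentler treatments, so I'll add 2, 5, 10 and 20 J/m² to a repeat and plate for survival at once. After dark recovery, I'll express each median mutant frequency relative to the untreated median. That range is borrowed from limited pseudomonad evidence, so I'll go lower if 2 kills heavily or responds best.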